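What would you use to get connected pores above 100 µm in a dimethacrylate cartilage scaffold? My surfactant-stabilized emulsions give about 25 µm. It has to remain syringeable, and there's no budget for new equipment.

I would switch to a Pickering emulsion stabilized with hydrophobic silica, keeping just a little surfactant to open the walls. Particles let droplets merge until their surfaces are covered, which readily gives stable pores above 100 µm with an ordinary stirrer or shaking by hand. Silica alone usually leaves those pores closed.

Start with 1, 2 and 3 wt% silica on monomer, dispersed thoroughly, and add water in three portions to 75 to 80%, shaking after each or stirring at about 300 to 400 rpm. Remake the best batch to compare 0.5, 1 and 2 wt% of your surfactant, predissolved in a little monomer and added just before the last water portion, then mix for 30 to 60 seconds or until uniform. It needs real mixing to reach the interfaces, but too much surfactant or shear will shrink the pores again.

Surfactant added at the start can prevent a stable emulsion, probably by changing how the particles are wetted, while a small dose after all the water can leave the pores closed. The best timing varies between systems, so check all three at one dose.

If you would rather avoid a new ingredient, halve your present surfactant, stir as slowly as will incorporate the water, and stop as soon as it is in. Reducing the salt also encourages coarsening. This is the cheapest experiment, although a fourfold increase is a stretch and the emulsion may become unstable in storage.

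If the openings between pores must also approach 100 µm, add a porogen, because emulsion windows are usually only a fraction of the pore diameter. Soft gelatin beads of 200 to 300 µm can be folded into your existing emulsion while cool and melted out after a room-temperature cure. They need to touch to form channels, which makes injection harder, so this suits filling moulds better than injecting into a defect.

Whichever route you take, use an outlet of about 2 mm, inject slowly and cure promptly. Check droplet size under a light microscope before and after the syringe, then measure both pores and windows on cured samples. Dye passing through an ethanol-wetted disc is a quick check that they connect.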